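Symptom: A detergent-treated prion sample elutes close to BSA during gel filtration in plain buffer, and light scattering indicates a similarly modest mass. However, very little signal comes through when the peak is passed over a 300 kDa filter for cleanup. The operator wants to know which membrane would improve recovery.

Check size before changing membranes. Large prions apparently stick to columns until sample micelles dislodge them, and micelles can dominate scattering. Filters also adsorb protein, so the loss alone is inconclusive.

Run load and peak on velocity gradients with monomer and size standards, matching sample density to the top and including a detergent gradient. Trust sedimentation if it disagrees. Late-disease protease-resistant brain particles are mostly hundreds of kilodaltons to megadaltons, while early or in vitro amplified samples can be mainly small oligomers. Labs' findings vary, so verify each preparation.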